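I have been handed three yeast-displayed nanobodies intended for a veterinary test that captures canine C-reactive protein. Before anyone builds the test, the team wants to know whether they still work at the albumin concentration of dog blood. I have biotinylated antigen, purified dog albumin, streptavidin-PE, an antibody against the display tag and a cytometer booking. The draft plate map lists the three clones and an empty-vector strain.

With this kind of staining, concentrated albumin can lift the signal of target binders while leaving non-binders dark. My empty-vector strain could therefore look perfect while an upward drift hides partial blocking. The evidence is narrow and comes from bacterial display, so I must find out whether yeast behaves likewise.

The essential addition is a strain displaying an unrelated protein that binds the same antigen but not dog albumin. I will take it through the entire series, at 0, 10, 100, 300 and 600 µM albumin, with antigen fixed. I also want scaffold-only and irrelevant-binder wells to reveal nonspecific staining, and a check that the tag ignores albumin.

After removing background and normalizing for display, I will express each value relative to that strain's albumin-free well. Then I will divide each nanobody's fold change by the reference's. A quotient around one means similar tolerance, and a declining one points toward competition. That arithmetic assumes equal proportional enhancement, which is unproven, so I will aim for similar occupancy and try a second reference. If all the binders climb together, I will write "binding retained."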